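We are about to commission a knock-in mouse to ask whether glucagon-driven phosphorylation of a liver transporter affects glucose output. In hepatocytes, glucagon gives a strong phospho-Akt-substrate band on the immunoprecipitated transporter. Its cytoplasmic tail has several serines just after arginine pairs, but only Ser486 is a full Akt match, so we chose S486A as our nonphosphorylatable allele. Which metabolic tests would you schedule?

Those other serines after arginine pairs stand out, because glucagon activates PKA and your antibody can detect PKA-type sites without a −5 arginine. If several respond, S486A will probably retain the band. A normal mouse would then leave your question unanswered, since its transporter would still be phosphorylated.

Settle the allele in hepatocytes first, as the evidence is too sparse to predict your protein's behaviour confidently. Compare treated and untreated transporter by mass spectrometry, checking coverage of the tail. Express single and combined mutants of all responsive basic sites. Normalize phospho-signal to recovered transporter, then divide each mutant's glucagon-minus-basal change by wild type's.

Choose a combination that brings induction to background while preserving surface delivery and basal transport. Single-site restoration will show which residues feed the band. Also review any responsive sites the antibody misses before calling the allele nonphosphorylatable.

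Confirm the sites on native transporter with mutant-validated site-specific antibodies, and test PKA against Akt dependence using inhibitors and known substrates. Then commission the mouse and schedule fasting glucose, glucagon challenge and pyruvate tolerance tests.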